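The genetic label Lrig1-CreER is meant to tag upper-layer fibroblasts in embryonic mouse skin so that their descendants can be followed. Induce it efficiently, though, and deeper cells are tagged too, possibly through weak expression or later mixing. You might wrongly infer migration. A label's apparent territory depends on how you use it.

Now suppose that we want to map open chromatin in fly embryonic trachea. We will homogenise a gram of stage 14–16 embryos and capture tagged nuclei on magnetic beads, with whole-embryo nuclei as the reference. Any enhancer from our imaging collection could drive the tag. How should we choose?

Notice that one tag will decide membership. Wherever that happens, overlooked positives join the target and lend it their properties. The beads, like efficient induction, may reach cells you normally disregard, and their open chromatin would be reported as tracheal.

You would probably reach for breathless. But in cell sorting that enhancer gives only about twofold trachealess enrichment, and it labels amnioserosa, lateral ectoderm and endoderm along with trachea and midline, so a midline control is insufficient. Suspect the same with beads. Choose another enhancer, or make tagging require two that overlap only in trachea. Image the exact construct at high gain throughout embryos of each stage, then test a pilot capture for markers of every tissue you see labelled.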